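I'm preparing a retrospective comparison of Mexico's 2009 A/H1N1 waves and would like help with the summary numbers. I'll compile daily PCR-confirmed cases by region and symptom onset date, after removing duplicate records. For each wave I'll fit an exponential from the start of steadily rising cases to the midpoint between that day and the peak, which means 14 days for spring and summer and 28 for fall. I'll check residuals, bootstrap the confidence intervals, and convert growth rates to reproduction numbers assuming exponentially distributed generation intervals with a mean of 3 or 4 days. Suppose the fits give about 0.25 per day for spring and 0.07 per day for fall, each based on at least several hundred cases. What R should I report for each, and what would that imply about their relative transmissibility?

A virus entering a new host replicates, is shed and reaches the next host after three or four days on average. With exponentially distributed intervals, R equals one plus the growth rate multiplied by that mean, provided transmission conditions stay fairly steady during the fit.

As a wave approaches its peak, the virus meets more immune hosts, closed schools and cautious people, so the chosen window could matter. Stopping halfway to the peak largely avoids that slowdown, and residuals should expose marked curvature. Shifting the window enough to change growth by roughly 0.03 per day would move R by only about 0.1. Erasing the difference would require 0.18 per day, which is implausible for modest shifts.

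The infection is counted only if its host is tested. Onset dates remove laboratory delays, but expanding spring testing could still inflate growth. A threefold rise in detection over 14 days would reduce spring R to roughly 1.5–1.7, whereas removing the whole gap would take about a twelvefold rise. This affects the size of the difference more plausibly than its direction.

The values to report are 1.75–2.0 for spring and 1.21–1.28 for fall, for intervals of three and four days respectively, with bootstrap limits given separately. Transmission per case was about 1.5 times higher in spring. These are effective reproduction numbers: by fall the virus faced more immunity and different behaviour, so the decline does not imply that it had become intrinsically less transmissible.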